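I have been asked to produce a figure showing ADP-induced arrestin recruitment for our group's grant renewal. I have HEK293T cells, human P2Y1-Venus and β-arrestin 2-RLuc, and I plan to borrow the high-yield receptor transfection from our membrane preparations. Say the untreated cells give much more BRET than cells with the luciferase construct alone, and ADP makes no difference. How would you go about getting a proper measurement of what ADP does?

Readings like those come from plentiful P2Y1 recruiting arrestin before ADP arrives, which conceals the agonist's effect. Use less receptor plasmid. Set up your borrowed amount alongside 10-fold and 100-fold reductions, with unchanged arrestin plasmid and an arrestin-only control, and confirm constant donor luminescence. Measure each after 15 minutes with vehicle, 10 µM ADP or 10 µM MRS2179. This inverse agonist should depress the high baseline, and an ADP response should emerge as receptor decreases. Make your figure at the amount that gives the clearest reproducible increase over vehicle.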